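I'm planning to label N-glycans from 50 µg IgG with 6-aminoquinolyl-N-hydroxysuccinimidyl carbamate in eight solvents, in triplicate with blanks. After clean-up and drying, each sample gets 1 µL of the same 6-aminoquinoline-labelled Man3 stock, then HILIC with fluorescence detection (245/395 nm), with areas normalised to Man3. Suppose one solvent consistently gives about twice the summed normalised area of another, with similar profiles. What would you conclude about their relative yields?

Every sample starts with the same amount of IgG and receives the same Man3 spike, so normalising corrects for injection and detector variation. What if Man3's fluorescence isn't proportional to its amount? That would matter for absolute concentrations, but its amount never varies here, so its response factor cancels between samples. Drying removes the reaction solvents, so the glycans all fluoresce in the same HILIC eluent, and similar profiles argue against selective labelling or saturated major peaks. Since the spike follows clean-up, the comparison covers labelling and recovery together.

I'd conclude that the better solvent gives about twice the yield of recovered, labelled N-glycans, with no evident preference for particular glycoforms.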